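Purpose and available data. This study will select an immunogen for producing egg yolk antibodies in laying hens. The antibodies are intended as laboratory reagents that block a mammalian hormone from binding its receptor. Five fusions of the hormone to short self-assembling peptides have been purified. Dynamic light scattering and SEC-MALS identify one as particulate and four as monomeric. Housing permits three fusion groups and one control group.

Eligibility. Constructs will be excluded only for inadequate purity or yield, precipitation, or loss of receptor binding. No size threshold will apply, because fusions without detectable assembly can nevertheless improve antibody responses substantially. Support for this is limited and comes from mice, so the hens will provide the deciding test.

Allocation. At least two groups will receive apparent monomers, chosen for peptide diversity and prior evidence of assembly. Dissociation from immobilized receptor will be measured about six times by surface plasmon resonance, alongside equimolar unfused hormone. We will estimate the off-rate as the negative slope of log response against time, using natural logarithms. A reduction beyond replicate scatter will count in a construct's favor, but its absence will not exclude one. Ties will go to smaller or shielded scaffolds.

Outcomes. Controls will receive unfused hormone with identical boundaries, dose and adjuvant. The primary comparison will be the ratio of geometric mean blocking titers, with each hen as one observation. Anti-hormone and anti-scaffold titers will be secondary outcomes. Relationships with size and off-rate will be reported as exploratory.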